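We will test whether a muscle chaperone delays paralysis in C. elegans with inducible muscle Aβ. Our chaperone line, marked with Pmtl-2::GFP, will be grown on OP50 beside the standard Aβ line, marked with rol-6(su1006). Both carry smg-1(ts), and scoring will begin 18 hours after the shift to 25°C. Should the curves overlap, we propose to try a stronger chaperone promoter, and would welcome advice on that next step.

Your fallback assumes that overlapping curves would mean an ineffective intervention, yet the control differs from the test line in a second component, included only for identification. Such components can have effects of their own. If one moves the control in the same direction that the intervention moves the test group, a real benefit shrinks or vanishes from view.

In your design, the chaperone may postpone paralysis in one line while the Roller marker postpones it in the other. You could then discard a working construct and spend months strengthening it needlessly.

Despite their abnormal movement, Rollers paralyze later in this assay than intestinal GFP strains with the same Aβ construct. The cause is unresolved, and with so few strains examined, copy number or integration site may contribute. Expect that direction, but don't assume a size.

Before changing promoters, and preferably from the outset, use a reference with wild-type Aβ, Pmtl-2::GFP and the same smg-1 background. Pilot the GFP lines from 12 hours after upshift, scoring every two hours, since starting at 18 may miss their onset. Then run the assay at least three times, with over 100 worms per genotype across three populations. Rebuild the construct only if the chaperone also fails to delay 50% paralysis relative to that GFP reference.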